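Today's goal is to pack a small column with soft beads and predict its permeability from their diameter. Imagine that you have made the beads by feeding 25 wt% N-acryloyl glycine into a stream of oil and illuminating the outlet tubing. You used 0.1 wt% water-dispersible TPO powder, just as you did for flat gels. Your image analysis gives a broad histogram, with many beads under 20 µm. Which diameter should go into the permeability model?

Histograms like this one usually begin at the nozzle. When interfacial tension dominates, each drop grows and detaches much like the last. When drag or inertia wins, the liquid stretches into a jet that breaks unevenly. We describe that contest with the outer capillary number, μU/γ, and the inner Weber number, ρU²d/γ, where μ is viscosity, U velocity, ρ density, d nozzle diameter and γ interfacial tension.

Now read your initiator's label. A typical powder is 5% TPO and 95% Brij 58, a surfactant. Lower γ, and both numbers rise. Your flat gels could never have warned you. Small beads will fill the gaps between large ones and alter the packing, so remake the batch before choosing a diameter.

Above all, cut the powder. Step down tenfold at a time on a photorheometer and take the lowest loading that gels reliably. Lacking that instrument, begin at 0.001 wt% whole powder. Disperse 10 mg in 10 g of water, and use 10 mg of that per gram of aqueous phase.

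Let concentration and time deliver the cure. Stay at 25 wt% monomer, near pH 3, without calcium. Illuminate for at least ten film gel times, initially about 20 minutes. Time is lit volume over total flow, so 3.6 mL/h needs 1.2 mL of FEP tubing.

Next, find steady dripping, trying 60 µL/h inside and 2400–3600 µL/h outside. Size about 100 beads in oil, seeking a coefficient of variation under 10%, and verify conversion by FTIR. Cloudiness or debris calls for longer exposure first. Small, scattered sizes call for less powder or flow. Fused beads suggest that drops merged before setting.

These settings rest on one device, and the surfactant explanation is inferred, so watch your own nozzle as you lower the loading. When the histogram is narrow, put its mean into your model, remeasured in the column's buffer.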